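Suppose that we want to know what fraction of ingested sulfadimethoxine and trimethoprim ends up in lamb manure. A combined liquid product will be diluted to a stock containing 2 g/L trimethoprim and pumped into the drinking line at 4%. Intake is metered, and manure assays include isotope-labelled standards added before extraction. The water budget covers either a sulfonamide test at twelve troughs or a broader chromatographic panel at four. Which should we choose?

Poor extraction from manure is the familiar difficulty, but the internal standards correct for it.

The choice turns on the input side of the balance. The first option measures one member of a mixture and calculates the other, which assumes that storage and transport treat them alike. When solubilities differ, a concentrated holding stage can act as a separation step. Repeated measurement of the component that gets through then adds precision without revealing anything about the one left behind.

In this kind of system, sulfadimethoxine can arrive close to target while trimethoprim arrives at only about 5%. The loss is probably by precipitation, although neither an organic diluent nor an even-looking fresh stock rules it out. With the denominator inflated, the fraction recovered in manure would come out far too small. We might conclude that the lambs had broken down trimethoprim that they had never swallowed.

Choose the panel at four troughs, and confirm that it quantifies both drugs, because each input must be measured at the point of drinking. Collect water before every stock renewal and at about 1, 4, 8 and 12 hours afterwards, with stock samples to locate any loss. Multiply each drug's concentration by the volume drunk in each interval, and add up the intervals. After treatment, flush the lines and continue sampling, since trimethoprim can linger in troughs for at least three days and that intake also belongs in its total.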